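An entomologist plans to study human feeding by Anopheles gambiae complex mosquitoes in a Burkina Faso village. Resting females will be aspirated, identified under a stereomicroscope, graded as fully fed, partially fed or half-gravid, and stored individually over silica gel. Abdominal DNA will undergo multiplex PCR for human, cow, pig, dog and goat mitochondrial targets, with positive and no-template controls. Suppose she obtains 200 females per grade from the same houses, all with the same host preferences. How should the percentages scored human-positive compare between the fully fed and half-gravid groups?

I start with what produces a human band: enough human mitochondrial DNA still intact between the two primer sites. A mosquito that never bit a person gives no human band, but neither does one that bit a person and has digested the evidence.

So how far has digestion gone? Fully fed females have usually eaten within hours, whereas half-gravid females are roughly a day or more into digestion at warm village temperatures. Human red cells have neither nuclei nor mitochondria, so the template comes from a limited supply of white cells and platelets. High mitochondrial copy number helps, and many day-old meals will amplify, but detection falls steeply around the second day. Older half-gravid meals, especially those that began small, are entering that window. Silica halts further digestion without restoring anything, and her positive controls will amplify regardless.

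Would the loss be large enough to matter? As a rough illustration, if 80% of both groups fed on humans, and amplification succeeded in 95% of fresh meals but 70% of older ones, she would score 76% against 56%. Losses of that order seem plausible and would be evident with 200 per grade.

I therefore expect a lower human-positive percentage in the half-gravid group, despite identical preferences. The missing positives should appear as samples with no host band, whereas a true feeding difference would produce more animal bands. She should report unidentified meals by grade, calculate the human percentage among identified meals, which should agree much better, and retest blanks with a shorter amplicon.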